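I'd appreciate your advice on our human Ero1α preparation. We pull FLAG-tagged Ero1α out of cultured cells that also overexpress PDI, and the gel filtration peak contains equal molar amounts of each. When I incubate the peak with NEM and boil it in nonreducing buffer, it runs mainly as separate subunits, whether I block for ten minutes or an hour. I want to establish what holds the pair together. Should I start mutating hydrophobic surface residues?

Your partners purify one to one, yet they fall apart after being alkylated while folded. That pattern can arise even when nearly every pair is disulfide-bonded. PDI's resolving Cys400 appears to be inaccessible to NEM in the complex, and it can sever the bond on unfolding before NEM catches it. An hour's block would therefore look just like a short one. Burial hasn't been shown structurally, but you can test the residue's role.

Postpone the surface mutants and purify the complex with PDI C400A. Treat both versions with 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer at 95°C for 5 minutes. For each, divide the nonreduced monomer intensity by that of an equally loaded reduced lane and subtract from one. A big increase, with unchanged migration of the complex, implicates Cys400.

Afterward, replace Ero1α's suspected linking cysteine. Stable protein that no longer brings down PDI would suggest that the disulfide holds them together.

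Present wild-type linkage as a floor, alongside the stoichiometry and the C400A figure, which may exceed native occupancy.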